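Detection by binding requires both that a target exist and that the probe can approach it. Consider gold nanoparticles bearing a few biotin groups amid a thick brush of polymer. When brush and biotin tethers are equally long, even excess streptavidin, an exceptionally tight binder, can leave most particles empty. The brush probably screens the biotin, because the same number of groups captures far more protein above a shorter brush. In general, equal amounts of target can give very unequal signals in different surroundings.

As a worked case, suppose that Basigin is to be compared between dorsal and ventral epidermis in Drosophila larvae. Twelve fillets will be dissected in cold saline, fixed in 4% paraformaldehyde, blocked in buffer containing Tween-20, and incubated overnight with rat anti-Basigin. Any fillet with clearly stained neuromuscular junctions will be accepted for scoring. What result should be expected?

The plan crosslinks the target's neighbourhood before probing and checks quality somewhere else, so any local loss of access would pass for low abundance. The epitope corresponds to biotin, the antibody to streptavidin, and the fixed material perhaps to the brush. That last match is conjecture, and the analogy cannot say which tissue will suffer. As a matter of observation, neurons and junctions stain and the epidermis does not. The fillets will pass inspection, and both regions will be wrongly scored negative.

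Junctions therefore cannot validate the epidermal stain. Nor can tissue be redesigned like a coating, so the remedy lies in timing. Expose live fillets to primary for 15 minutes at room temperature, starting at 1:100 in detergent-free saline. Rinse three times in PBS for 3 minutes each, then fix for 18 minutes. Retain Tween-20 rather than Triton X-100 in later steps, and score epidermal borders against no-primary fillets imaged with identical settings.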